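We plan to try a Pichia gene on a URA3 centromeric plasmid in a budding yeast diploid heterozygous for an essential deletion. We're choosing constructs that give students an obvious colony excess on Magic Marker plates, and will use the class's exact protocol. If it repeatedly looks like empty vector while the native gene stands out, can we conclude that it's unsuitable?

You would be rejecting something because it fails to rise above background, which is probably how weak successes get overlooked. These plates can miss about a third of genuine complementation, including partial and native rescue. Labs report mixed experiences, so a claim that a gene cannot complement should be checked in tetrads, counting small or third spores that carry the deletion and depend on the plasmid.

But that error arises when plate appearance stands in for gene function, and your question is about the appearance itself. Even if dissection revealed rescue, your students would still see two similar plates. So yes, drop it without dissecting. Note it as "no visible excess under class conditions", and use a construct that gives a clear one.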